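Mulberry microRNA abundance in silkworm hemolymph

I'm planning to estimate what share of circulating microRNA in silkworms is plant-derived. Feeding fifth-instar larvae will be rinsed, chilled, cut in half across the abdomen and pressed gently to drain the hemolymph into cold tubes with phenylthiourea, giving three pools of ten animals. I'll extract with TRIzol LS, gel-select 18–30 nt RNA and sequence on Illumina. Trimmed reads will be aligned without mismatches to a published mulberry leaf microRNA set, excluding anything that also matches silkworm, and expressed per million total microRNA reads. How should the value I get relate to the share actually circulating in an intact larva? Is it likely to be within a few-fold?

I'll start with what cutting and draining relies on: that the fluid leaving the body is essentially all blood. That is reasonable for an animal with a small or empty gut, or a wound that spares it. A feeding fifth-instar silkworm, though, is largely a tube of chewed mulberry leaf. Cutting across the abdomen severs that tube, and pressing pushes its contents into the sample. Rinsing only cleans the outside, and excluding silkworm matches cannot help because these are real mulberry sequences.

Would the spill be large enough to matter? I'd roughly expect gut fluid to make up several percent or more of the collection. Alkaline digestive juice degrades RNA, but fresh leaf arrives continually, fragments shelter their contents, and TRIzol will extract them. Hemolymph is comparatively poor in RNA, and any true uptake is probably tiny. If, for illustration, the true share were 10 reads per million, gut material supplying just 0.1% of the microRNA would inflate it about a hundredfold. All three pools could agree while sharing that error.

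I also wonder about stray plant reads from reagents or index misassignment. These matter at trace levels, but should be minor beside leaf entering the tube directly. In the other direction, the 3′ methylation of plant microRNAs reduces adapter ligation, perhaps severalfold, which I wouldn't expect to offset the spill.

So I expect your value to be an overestimate, plausibly by orders of magnitude, and I wouldn't trust it to within a few-fold. I would instead nick a proleg, collect freely dripping hemolymph without squeezing, discard greenish or particulate samples, and spin out cells. I'd check for leakage using chloroplast RNA or DNA before size selection, and include an extraction blank, unique dual indexes and methylated spike-ins. Only plant reads persisting above background in those clean bleeds would support a circulating share.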